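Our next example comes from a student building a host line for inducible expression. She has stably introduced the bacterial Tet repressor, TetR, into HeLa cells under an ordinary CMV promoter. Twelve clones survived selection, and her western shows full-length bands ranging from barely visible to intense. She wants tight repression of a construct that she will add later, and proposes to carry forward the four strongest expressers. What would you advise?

Take the four strongest, just as she proposes. She should confirm equal loading and unsaturated bands, rank the normalized signals, and then do the routine test with a tet operator reporter, with and without doxycycline. The best host gives low background and good induction.

You may remember that ranking a repressor by abundance can go badly wrong. That happens when it enters a cell containing its feedback loop. Stable CRY1, for instance, turns down the native CRY1 gene and the PER partners that protect the protein. A working clone may then contain less total CRY1 than untransfected cells, so even a preliminary abundance filter is unsafe.

Now look at what she built. TetR does repress its own gene in bacteria, but here it is made from a CMV promoter with no tet operators. HeLa cells have no native TetR to lose, and no stabilizing partner under its control. Nothing connects its activity back to its supply. A stronger band simply means more repressor available to occupy the operators, and she can proceed.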